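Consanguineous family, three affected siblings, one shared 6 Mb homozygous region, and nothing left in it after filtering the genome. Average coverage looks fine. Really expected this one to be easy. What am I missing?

My best bet is that the variant is in your region but was either never called or filtered out. I would check these in order:

1. A homozygous deletion or local coverage gap can leave no variant calls and barely affect average depth. List every stretch below about 10 reads and inspect it in IGV beside unrelated samples. A gap unique to the family suggests a deletion, which you can confirm by PCR across the junction. A gap in everyone suggests high GC content or poor mapping, and needs targeted sequencing.

2. Your consequence filter may have removed it. Pull every shared homozygous variant below 1% frequency, including synonymous, intronic, UTR, promoter and noncoding RNA changes. Annotate against all transcripts and run SpliceAI. It can score damaging branchpoint variants as low as zero, so check for those separately with BPHunter, and flag any new AG between a branchpoint and its acceptor.

3. Frequency or quality filters may be too strict. Founder alleles can be fairly common locally, your in-house controls may include relatives, and one poor genotype can eliminate a shared variant. Allow one missing call and check ClinVar before filtering.

4. Other structural variants and repeat expansions need their own callers. Try Manta, MELT and ExpansionHunter Denovo, and look for clusters of clipped reads near good candidate genes.

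5. The region may be a coincidence. Three affected children of first cousins give a maximum LOD of only about 2.4 without unaffected siblings. Check that healthy siblings aren't homozygous for the same haplotype, then remap down to 1 Mb, allowing a few erroneous heterozygous calls. Also search genome-wide for homozygous and compound heterozygous variants, and X-linked ones if all three are boys.

The coverage check and unfiltered list should take an afternoon. While doing them, rank the region's genes by phenotype and read through the best candidates by eye.

If that finds nothing, do RNA sequencing on an expressing tissue to look for lost expression or abnormal splicing, followed by long-read sequencing of one sibling.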